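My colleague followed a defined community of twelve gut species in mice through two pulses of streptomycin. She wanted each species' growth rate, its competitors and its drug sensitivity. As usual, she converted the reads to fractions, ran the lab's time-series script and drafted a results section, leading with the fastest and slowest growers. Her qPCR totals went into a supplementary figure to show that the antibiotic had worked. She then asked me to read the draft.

The draft leads with its least dependable result. The script fits Lotka-Volterra dynamics to log-ratios as though load never changed, while the supplement shows it collapsing twice. Since load multiplies just the interaction term, growth looks protected. In fact, growth estimates can cease to agree at all with an absolute fit, whereas interactions largely persist and antibiotic effects match most closely.

She should compute the variance of her totals after scaling them to mean 1. If it is close to 1 or greater, the relative growth ranking should go, and the strong drug responses should lead, described as differences from a species that stayed steady during dosing.

She should also refit using smoothed fractions multiplied by scaled totals. Both fits need ridge, with growth, interaction and drug penalties tuned separately on withheld mice. After subtracting the reference species' parameters from the absolute fit, she can report one correlation per class. This matters because the evidence for the rule is limited, and absent for variances far beyond 1. Agreement would show consistency, but the biology would still need confirming.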